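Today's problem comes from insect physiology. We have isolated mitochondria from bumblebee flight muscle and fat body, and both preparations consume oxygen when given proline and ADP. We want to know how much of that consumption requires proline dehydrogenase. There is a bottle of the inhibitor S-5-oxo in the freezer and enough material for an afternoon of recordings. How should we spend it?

Spend it first on a different inhibitor, tetrahydro-2-furoic acid, or THFA. Here is why. At 10 mM, S-5-oxo slows proline respiration in mouse liver mitochondria yet leaves kidney respiration essentially untouched. THFA inhibits both. So an unmoved trace can come from mitochondria that depend heavily on the enzyme. That evidence comes from one laboratory and concerns mice, so you must validate each bee tissue yourselves.

Begin with 5 mM proline and 2 mM ADP, leaving out glutamate, malate and succinate, which confuse the signal. Try 2, 5 and 10 mM THFA. Keep proline fixed, because it competes with the inhibitor. If you also try S-5-oxo, run mouse liver mitochondria as your positive control.

Next, permeabilize some mitochondria with alamethicin and measure the enzyme's product with 2-aminobenzaldehyde at 440 nm, giving both inhibitors at equal doses. When THFA lowers enzyme activity and respiration together, you have evidence of dependence, whatever S-5-oxo does. When a compound leaves the enzyme active, its failure to slow respiration cannot answer our question.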